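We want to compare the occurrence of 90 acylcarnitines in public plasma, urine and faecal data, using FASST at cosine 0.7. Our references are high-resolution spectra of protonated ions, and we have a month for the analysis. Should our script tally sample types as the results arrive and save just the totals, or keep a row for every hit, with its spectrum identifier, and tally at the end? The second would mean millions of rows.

Best answer: Saving only totals makes the search engine's verdict final, although it reaches that verdict from a stripped-down copy of each spectrum. A comparison that sees part of the evidence can be too generous, probably because it misses the part that disagrees.

Acylcarnitines share a few strong fragments, which is the sort of library where as few as a tenth of hits may hold up. Your totals could show a compound as widespread in urine when few of the underlying spectra resemble it, and you'd have no way back to them.

Keep the rows, and use them to rescore every hit before tallying, since the reported cosine is only good for making a shortlist. Pull each raw spectrum through a resolver and pair its peaks one-to-one with the query's within 0.02 Da. Calculate Σ(aᵢbᵢ)/√(Σa² × Σb²) on consistently scaled intensities, with paired peaks on top and all peaks underneath. Start by requiring more than 0.7 and at least three matched ions, and leave out anything unretrievable. Don't rescore a sample and scale the totals, because each acylcarnitine may lose a different share.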